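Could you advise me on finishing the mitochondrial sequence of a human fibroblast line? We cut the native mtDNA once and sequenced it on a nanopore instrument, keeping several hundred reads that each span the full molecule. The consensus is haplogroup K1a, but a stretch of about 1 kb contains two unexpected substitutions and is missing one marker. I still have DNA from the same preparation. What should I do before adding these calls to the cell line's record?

Most people would start by amplifying that stretch and Sanger sequencing it, and for your data that is the right choice.

It falls short when a genome has been stitched together from different PCR tubes. A stretch that disagrees with its neighbors may then be the sole correctly sourced piece, so confirming it says nothing about the others, and both must be retested from the starting DNA. Your reads each cover a whole native molecule. They already connect this stretch physically to the K1a markers elsewhere, leaving only the accuracy of three calls to settle.

First, view the alignments at each position. Note the fraction of reads supporting the call, and compare the two strands. Look for neighboring homopolymers, where nanopore errors are more common.

Second, if you have unrelated samples processed with the same basecaller, see whether they show the same surprises. That would point toward a systematic reading error.

Third, design primers that leave all three sites within good Sanger reading distance, using two short products if necessary. Check the primers against the nuclear genome so that you avoid nuclear copies of mtDNA.

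Fourth, amplify from your remaining DNA with a no-template control, and sequence in both directions. This gives you evidence from a chemistry with different error patterns.

Fifth, compare the results. Keep calls that show clean, matching peaks. Where clean Sanger traces contradict a weak or strand-biased nanopore call, correct the consensus. If both methods show two bases, record the position as mixed and assess possible heteroplasmy before assigning a single base.

Finally, rerun the haplogroup assignment and save the traces with the record. Confirmed substitutions can be listed as private variants, and a confirmed absence of the marker as a likely back mutation. You need no additional PCRs elsewhere in the genome.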